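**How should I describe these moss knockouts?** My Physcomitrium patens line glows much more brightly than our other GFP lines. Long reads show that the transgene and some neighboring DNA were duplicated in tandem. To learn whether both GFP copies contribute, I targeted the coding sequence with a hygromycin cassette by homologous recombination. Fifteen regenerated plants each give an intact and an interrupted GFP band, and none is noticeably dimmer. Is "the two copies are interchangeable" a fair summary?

**Best answer:** You can say that only after seeing a knockout of each. Your two bands look the same whichever copy was interrupted. Recovery from identical repeats can be heavily one-sided, so all fifteen plants might have lost a nearly silent copy and kept the bright one. The evidence for such skew is limited and comes from bacteria, but you can check your moss by PCR.

Put a reverse primer past the cassette site. Combine it with a forward primer in unique DNA before the duplication to read the first copy, and with one bridging the repeat junction to read the second. Score every plant, confirm that both repeats are still present, and count only independent transformants.

If you find both kinds, compare their fluorescence quantitatively. If you find just one, report that this particular copy is dispensable within your measurement precision. Regenerating more plants may never supply the other. Try an arm specific to its position, and test whether its upstream region drives a reporter more strongly than the original promoter alone, with a promoterless control. That would point to the untouched copy, although showing that brightness depends on it still takes a knockout.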